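Dear colleague,

Proton NMR of fecal extracts is meant to measure each metabolite by the area of its peak. Beneath the peaks, though, can lie a broad swell, probably from leftover large molecules. It differs between samples and gets included in the area, so weak peaks are badly overstated.

Calcium imaging in the cochlea has a related difficulty. Wounded tissue can grow brighter with no indicator present, probably as its cells shrink, and a drug that suppresses this seems to be suppressing calcium. The physics differs, but each method credits its target with a variable signal from the surrounding material. That brings me to your plan.

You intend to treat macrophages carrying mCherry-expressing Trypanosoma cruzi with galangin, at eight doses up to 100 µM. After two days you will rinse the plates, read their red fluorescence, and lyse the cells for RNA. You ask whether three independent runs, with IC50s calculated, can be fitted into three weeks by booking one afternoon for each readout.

That timetable assumes that all the light comes from the reporter, although your treatment is fluorescent too. An unwanted contribution does most harm where the true signal is smallest. Your top doses resemble those weak NMR peaks, with the fewest parasites over the most background, and your host cells may glow unaided like the cochlea. You could underrate galangin, having already lysed the evidence.

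With tdTomato Leishmania in macrophages, flavonol aglycones can swamp the red readout at tens of micromolar, probably through compound lodged in the cells. Rinsing and subtracting blanks may leave that background in place. I can only suspect the same with mCherry, so first read treated, rinsed, uninfected macrophages at all eight doses, and trust fluorescence only where they match vehicle.

Then add chamber slides to every run, fixing them when you read the plates. Book extra microscope days to count Giemsa-stained amastigotes in 200–500 macrophages per culture, and take your IC50s from those counts.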